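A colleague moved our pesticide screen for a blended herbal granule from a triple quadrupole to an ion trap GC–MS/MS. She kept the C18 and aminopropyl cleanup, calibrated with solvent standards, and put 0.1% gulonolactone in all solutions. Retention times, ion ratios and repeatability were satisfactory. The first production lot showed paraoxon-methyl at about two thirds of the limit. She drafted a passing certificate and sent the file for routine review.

Signing this certificate could release a lot that is over the limit. Although oxons are expected to read high in matrix, paraoxon-methyl and fenchlorphos oxon can give only about half the response of solvent standards, with identity and precision checks still passing. Having gulonolactone in all solutions does not prevent this. Together with herbal matrix it may actually cause the loss, while benefiting profenofos, cyhalothrin and others. A different mass analyser gives no assurance against it.

The file needs the following work.

1. Hold the lot and mark both oxons as not yet quantifiable. Provisional doubling puts paraoxon-methyl at about four thirds of the limit.
2. Check the cleanup in granule matrix. Aminopropyl eluted with ethyl acetate after C18 is a sensible start. PSA can give poor recovery of these oxons, and bare silica can retain polar metabolites.
3. Make solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at equivalent concentrations on either side of the limit. Run each in triplicate, both with and without gulonolactone. This comparison matters most.
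4. Subtract unspiked responses, then calculate the matrix effect as B/A − 1, preparation recovery as C/B and apparent recovery as R = C/A. Change the calibration or protectant if B/A is low, and change the preparation if C/B is low.
5. Accept each analyte only if R is 70–120% and RSD is at most 20% under the final conditions. Revalidate them all if a protectant is added or changed.
6. For failures, try protectant-free injection, matrix-matched calibration or standard addition. Prove the remedy with an independent spike at the limit, and requantify the lot. Until then, measured/R is only an estimate.

The factor of two rests on one matrix in one laboratory, and the mechanism is unproven, so her own data should replace it. It must not be applied to other oxons or to results already compensated for matrix.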